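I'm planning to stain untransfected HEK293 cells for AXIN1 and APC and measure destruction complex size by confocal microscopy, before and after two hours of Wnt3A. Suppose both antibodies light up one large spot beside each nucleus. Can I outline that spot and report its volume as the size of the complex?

Most people would trust the overlap, since nothing is overexpressed. But HEK293 cells carry adenoviral E1B-55k, which drives endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. Position alone doesn't make your spot an artifact, and results differ between labs, so co-stain your cells for E1B-55k. Then repeat the measurement 72 hours after transfecting 40 nM E1B-55k or control siRNA, confirming depletion by immunoblot. Expect E1B-55k-positive spots that mostly disappear. Report those as E1B-55k-dependent bodies, and measure native complex size in a line lacking the protein.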